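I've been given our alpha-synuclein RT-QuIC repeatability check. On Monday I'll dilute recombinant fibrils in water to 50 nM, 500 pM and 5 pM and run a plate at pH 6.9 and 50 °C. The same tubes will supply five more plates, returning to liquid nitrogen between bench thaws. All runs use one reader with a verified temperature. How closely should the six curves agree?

I can dismiss differences between instruments, since there's only one. But I'm calling these repeats when the material accumulates another treatment each time. If a treatment changes activity, the test material drifts and the method gets the blame.

Here plate one has no cycles after dilution, and plate six has five. For these fibrils in water, one cycle can cut lags markedly and five cut them further, probably through fragmentation. I therefore expect progressively earlier curves, with 5 pM moving furthest, which I might misreport as poor precision at low doses.

I'll freeze six single-use portions of concentrate and make a new water series for each plate. Dilutions in CSF show no obvious drift over five cycles, but they answer a different question, because CSF may quicken or suppress seeding depending on the laboratory. Before quoting precision for clinical samples, I'll spike one dose into several seed-negative donors' CSF beside water, and label quantities across donors approximate.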